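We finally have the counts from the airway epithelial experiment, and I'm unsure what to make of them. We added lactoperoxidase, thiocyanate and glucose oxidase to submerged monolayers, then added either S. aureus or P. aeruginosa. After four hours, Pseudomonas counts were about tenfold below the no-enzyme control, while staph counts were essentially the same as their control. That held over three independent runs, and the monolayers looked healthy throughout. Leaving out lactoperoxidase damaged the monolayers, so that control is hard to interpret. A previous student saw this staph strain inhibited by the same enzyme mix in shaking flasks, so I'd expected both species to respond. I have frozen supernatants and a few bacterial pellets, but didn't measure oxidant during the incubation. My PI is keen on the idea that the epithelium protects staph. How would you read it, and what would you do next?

My reading is that the wells supplied enough HOSCN to affect Pseudomonas but too little to affect staph in that medium. The species difference looks real, but it doesn't yet show epithelial protection. I'd weigh four explanations in this order:

- Staph tolerates this exposure better. It is generally more resistant to HOSCN than P. aeruginosa, partly through its reductase MerA.
- The medium differs. If the student used broth, this is my first suspect for the mismatch, since a dose that stalls staph in LB can do little in RPMI. The cause is unclear, and it may not hold for your strain and epithelial medium.
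- The wells deliver less oxidant than the flasks did. Glucose oxidase needs oxygen, which is limited in static liquid. The student may also have measured growth inhibition, which you would miss if your control staph barely grew in four hours.
- The epithelium lowers the exposure by consuming HOSCN. That would be protection, though it needn't be specific to staph.

The deciding experiment is to test both species with and without monolayers, matching the plate, medium, volume and inoculum. Give each a no-enzyme control, try glucose oxidase at one, two and four times your current level with thiocyanate in excess, and run the student's flask conditions alongside, in both their medium and yours with the same enzyme mix. Count CFU at 0, 2 and 4 hours, including adherent bacteria. Measure HOSCN immediately in catalase-treated samples by TNB at about 15, 60 and 240 minutes, with medium blanks, and check monolayer damage by LDH release.

If staph is unaffected in cell-free wells too, you don't need the epithelium to explain your result. Inhibition only in the student's medium then points to the medium, while inhibition in both flasks points to delivery, and shallower, serum-free medium should help increase exposure. If it is inhibited in wells only without cells, your PI has a case. Lower HOSCN over monolayers would suggest scavenging, while protection at matched HOSCN would justify testing conditioned medium. If both flasks fail, check the enzymes.

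The damage without lactoperoxidase is expected, because peroxide accumulates. A better control is the complete mix plus excess catalase, confirming that it suppresses HOSCN production.

Keep the frozen samples for now. HOSCN won't have survived reliably in the supernatants, but if the staph pellets were preserved well enough for RNA, merA induction would support exposure that the cells tolerated.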